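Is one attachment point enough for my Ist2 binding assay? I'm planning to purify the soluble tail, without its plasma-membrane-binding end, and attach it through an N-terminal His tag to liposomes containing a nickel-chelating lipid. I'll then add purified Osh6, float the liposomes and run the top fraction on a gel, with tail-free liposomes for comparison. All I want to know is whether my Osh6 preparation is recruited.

Yes, one is enough. The trouble with shortened Ist2 arises inside yeast, where the BFP-tagged protein lacking its plasma-membrane-binding end mislocalizes and looks aggregated. Labs differ on that result, so people using it in cells should image their own construct.

You are working with purified protein on liposomes, and there a tail held by a single anchor recruits Osh6. Attach it through the His tag and run the flotation as planned. Read extra Osh6 in the top fraction, relative to the tail-free liposomes, as recruitment.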